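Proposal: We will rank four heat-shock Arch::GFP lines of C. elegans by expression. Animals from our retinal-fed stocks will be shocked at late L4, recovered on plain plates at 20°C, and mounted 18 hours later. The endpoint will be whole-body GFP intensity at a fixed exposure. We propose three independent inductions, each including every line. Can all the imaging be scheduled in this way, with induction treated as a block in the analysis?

Review: A cofactor is withdrawn here before its protein accumulates, an arrangement that can leave the protein unloaded. With Arch, free retinal probably runs short in about 6 hours, well before the 12 needed for full activity, so these animals would show essentially no light-induced paralysis.

For that to bias the ranking, however, the measurement would have to depend on loading. Yours is GFP intensity, and Arch::GFP is similarly bright with or without retinal. The protein may well be empty, and it will still report how much each line makes. Keep the plain recovery plates and the 18-hour imaging time, run the three inductions, and compare the lines within blocks as proposed.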